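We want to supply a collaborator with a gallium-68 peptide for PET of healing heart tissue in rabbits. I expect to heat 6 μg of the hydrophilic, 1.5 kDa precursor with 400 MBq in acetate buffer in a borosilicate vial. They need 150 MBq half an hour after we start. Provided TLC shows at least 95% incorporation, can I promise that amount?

Wait until you know how much you can withdraw. TLC reports on the liquid you spot and misses anything left on the vial. In heated, mildly acidic technetium labelings at a similar peptide mass, glass can keep more than 80% of a hydrophilic product. Your gallium peptide may behave differently, but the check is cheap.

Prepare duplicate reactions with 6 and 18 μg in both plain and silanized vials, using your production volume and temperature. Measure the starting activity, the liquid you remove and the empty vial. Correct all readings to one time, then divide removed activity by starting activity.

Decay leaves about 74% after half an hour, so your supply is 400 × 0.74 × 0.95 × recovery. You need roughly 55% recovery before dispensing losses.

If plain glass clears that comfortably, change nothing. Otherwise, see whether silanized glass with extra precursor does. Tripling the mass takes you from 4 to 12 nmol, and from 100 to 33 GBq/μmol, so check its suitability by biodistribution. Promise the 150 MBq only once measured recovery supports it.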